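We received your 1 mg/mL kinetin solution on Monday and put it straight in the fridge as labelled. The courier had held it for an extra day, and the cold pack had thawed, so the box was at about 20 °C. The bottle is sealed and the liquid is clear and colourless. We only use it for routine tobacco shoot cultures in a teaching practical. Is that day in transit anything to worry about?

No, that's nothing to worry about. Kinetin is a stable compound, and a day at about 20 °C in a sealed bottle won't noticeably affect its activity. Refrigeration is for keeping it over months, and a clear, colourless solution is just what you should see.

Use it at your normal concentration, with no need for a test run or a replacement. At 1 mg/mL, each millilitre added to a litre of medium gives 1 mg/L. Keep it in the fridge until the date on the label, and if crystals ever form in the cold, let it warm to room temperature and swirl until they dissolve before pipetting. For the practical, it helps to give the students a small sterile aliquot so that the main bottle stays clean.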